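A hasty reader would take bright cells as proof that an enzyme tethered to an unstable fluorescent reporter is removing its degradation tags. But tightly tethered dead enzyme also preserves the reporter, possibly by shielding it, and the tether alone underestimates this background. An empty delivery device can miss what its cargo does once in place.

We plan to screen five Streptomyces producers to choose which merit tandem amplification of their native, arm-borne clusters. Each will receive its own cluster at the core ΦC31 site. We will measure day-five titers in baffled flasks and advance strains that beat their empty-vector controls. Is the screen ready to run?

The empty vector, like the bare tether, omits the cargo and its placement together, so a benefit of position would pass for one of number. We could advance a strain that gains nothing from more copies in the arm. Unlike the dead enzyme, our control must remain functional to reveal this.

One relocated copy can produce as much as two copies, probably because of context, or give no gain. Findings differ between labs, so check each background:

1. Delete the native cluster and confirm loss of production.
2. Integrate the same construct into the deletion strain and parent.
3. Verify location and copy number, including secondary insertions.
4. Ferment several clones of each beside the parent and empty-vector control.
5. Count the result as support for dosage only where two copies outperform both the relocated copy and the empty-vector control.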